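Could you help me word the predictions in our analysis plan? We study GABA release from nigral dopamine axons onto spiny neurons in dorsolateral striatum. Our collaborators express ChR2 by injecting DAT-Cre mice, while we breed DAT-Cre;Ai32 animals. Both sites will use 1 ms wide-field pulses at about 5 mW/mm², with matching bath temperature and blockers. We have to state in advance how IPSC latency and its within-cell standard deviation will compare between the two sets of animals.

Write this: "We expect a longer mean latency in Ai32 mice, with similarly low jitter in both groups."

The tempting alternative is to predict slower and noisier responses together. However, a strong pulse can bring weakly expressing axons to threshold late and still do so dependably. That adds a fixed offset to each latency, and a fixed offset cancels when you subtract the mean to calculate a standard deviation.

Commit to the following analysis.

1. Both sites time current onset from light onset in individual sweeps, using one detection rule.
2. Inspect latency over successive sweeps, since drift masquerades as jitter.
3. Compute each cell's mean and standard deviation, and compare the two measures in separate Mann–Whitney tests.
4. Report latency by expression route, using pilot cells to estimate the expected gap.

Give a confidence interval for the jitter difference as well. Existing support is modest, and a nonsignificant test cannot exclude a small effect. Restrict the prediction to your stated illumination, because it may not hold near threshold.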